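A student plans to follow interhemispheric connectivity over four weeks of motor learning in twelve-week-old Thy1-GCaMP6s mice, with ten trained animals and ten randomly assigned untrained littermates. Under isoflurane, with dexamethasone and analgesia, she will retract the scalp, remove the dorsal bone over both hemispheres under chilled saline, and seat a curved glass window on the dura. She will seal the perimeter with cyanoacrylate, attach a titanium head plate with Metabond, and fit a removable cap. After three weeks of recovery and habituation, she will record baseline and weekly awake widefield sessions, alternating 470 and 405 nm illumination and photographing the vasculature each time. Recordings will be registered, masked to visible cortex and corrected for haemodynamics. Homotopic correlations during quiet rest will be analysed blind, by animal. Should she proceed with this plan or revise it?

The most immediate hazard is lifting bone across the midline, where the superior sagittal sinus can tear or be compressed. That demands surgical skill, but a curved window over intact dura is a workable preparation, and chilled saline, dexamethasone and three weeks of recovery address heating and swelling. The callosal fibres lie well below the surgical field, and the vascular photographs should reveal major changes in drainage.

A subtler concern is that the final session may differ optically from baseline. Dural thickening or bone regrowth could weaken signals and lower correlations without any change in connectivity. However, the randomised littermates carry the same windows for the same time, so this drift should affect both groups similarly, as should ageing and repeated imaging. Registration and masking deal with shifted or obscured cortex, and transgenic expression avoids the continuing rise that can follow viral delivery.

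Blood absorption deserves separate thought, because it is bilaterally symmetric and training could alter it in just one group. Here the interleaved 405 nm channel provides a largely calcium-independent reference within each recording. The correction is imperfect, since haemoglobin absorbs differently at the two wavelengths, but it is reasonable for a strong GCaMP6s signal. Trained mice might also move differently, which would alter correlations across both hemispheres. Habituating the animals and restricting analysis to quiet rest address the main part of that risk, and nothing described suggests that the groups will be imaged under different conditions. Finally, GCaMP6s is too slow to resolve rapid callosal signalling, but it suits the slow shared fluctuations that she intends to measure.

She should proceed as planned. I am fairly confident that comparing change from baseline between the two groups gives a fair test of the training effect. The main remaining risk is losing some animals to bleeding or clouded windows, which is an ordinary cost of this preparation and does not call for a redesign.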